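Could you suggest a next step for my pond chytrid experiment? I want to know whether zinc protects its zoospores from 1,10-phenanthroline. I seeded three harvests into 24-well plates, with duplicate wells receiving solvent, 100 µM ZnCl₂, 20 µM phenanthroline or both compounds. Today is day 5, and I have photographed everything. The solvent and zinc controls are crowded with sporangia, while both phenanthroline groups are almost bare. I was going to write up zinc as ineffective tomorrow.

Move every well into plain medium today and photograph again on day 9. Zinc may be keeping spores alive without letting them grow, and arrested spores cover about as little area as dead ones.

Replace the liquid with 1 mL of medium free of phenanthroline and added zinc, treating the chelator-only wells exactly like the rest. Check that the spores are still there, and return any unattached ones after gentle centrifugation. On day 9, reuse today's camera settings and verify that new coverage consists of sporangia rather than precipitate.

For each day, calculate protection as combined area fraction minus chelator-only area fraction. Test it using a beta mixed model with metal, chelator, time and their interactions, plus random effects for wells nested within harvests. Correct for multiple comparisons.

An advantage confined to day 9 means zinc preserved the ability to recover. If both groups regrow equally, raise the chelator dose. If neither does, lower it or shorten exposure. Evidence for delayed protection is limited, so let these plates show whether your isolate has it.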